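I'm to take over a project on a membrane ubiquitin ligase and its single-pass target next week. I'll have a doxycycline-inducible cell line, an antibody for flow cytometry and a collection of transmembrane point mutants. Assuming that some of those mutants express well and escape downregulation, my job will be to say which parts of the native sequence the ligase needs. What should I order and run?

I could simply label the escaping positions as required, but all I would know is that certain substitutions interfere. A ligase can be blocked by a conservative change and still act fully on a segment made entirely of valine. I don't know how widely that happens, so I need to ask it of this pair.

My most important order is therefore a target with its whole transmembrane segment changed to polyvaline, with the same length and flanks. I also want a resistant control that loses the ubiquitin-accepting tail but keeps its anchor. The scan should reach five residues beyond the outer boundary and three beyond the inner one, or I could miss a dependence just outside the membrane. If hits line up on one helical face, I'll treat that as a lead.

I'll grow wild type, polyvaline, one escaping mutant and the tailless control with and without 500 ng/ml doxycycline for two days, then stain. From the geometric means with ligase (P), without ligase (M) and in untransduced cells (B), I get susceptibility as 1 − (log P − log B)/(log M − log B).

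What would each outcome mean? If polyvaline still goes down, I can't call the changed residues required, though the segment might still participate. If it gets to the surface and stays there, I'll make sure a different ligase can remove it, then put candidate residues back. One important residue might recover only a sixth or so of the wild-type effect, so I mustn't throw out a weak rescue. If it hardly expresses, I've learned nothing about recognition and need a new scaffold.

I should also mark hits that are valines to begin with, since polyvaline won't test them. For those I'll try polyleucine first, unvalidated as it is.

I'll order the replacement now. Until it has been measured, my slides will say only that particular substitutions impair downregulation.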